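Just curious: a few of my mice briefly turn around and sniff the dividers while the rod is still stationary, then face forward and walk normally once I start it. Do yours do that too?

I don't have mice of my own, but that's normal exploration. If they face forward and walk once the rod starts, there's nothing to fix or exclude. Just let them all face the right way before you start accelerating, so nobody gets caught mid-turn, and carry on as you are.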